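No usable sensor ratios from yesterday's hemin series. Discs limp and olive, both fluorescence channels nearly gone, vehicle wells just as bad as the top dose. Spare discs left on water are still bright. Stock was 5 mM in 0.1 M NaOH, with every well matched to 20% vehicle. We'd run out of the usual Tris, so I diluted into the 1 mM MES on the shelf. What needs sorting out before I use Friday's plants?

The NaOH almost certainly killed your discs. At 20% vehicle, every well contained 20 mM NaOH, which overwhelms 1 mM MES and gives a pH around 12. That explains why vehicle alone was as bad as the top dose while discs on water stayed bright. Test a leftover well or remade vehicle with pH paper to confirm.

For Friday, make fresh 10 mM hemin in 0.1 M NaOH, keep it dark and match every well to 1% vehicle. Try 0, 10, 30 and 100 µM in 20 mM Tris, HEPES or phosphate at pH 7.5. MES is a poor substitute because hemin aggregates at its usual acidic pH. Check the final pH before adding tissue.

If you need doses approaching 1 mM, use 50 mM buffer, adjust back to pH 7.5 with dilute HCl while stirring, and treat the vehicle identically so the salt matches. Watch for precipitate, and avoid neutralising the concentrated stock.

Before committing the plants, run your spare discs in water, new vehicle and the top dose for the full incubation. Go ahead if they stay firm and the reference channel stays bright. If only the hemin discs suffer, lower the dose, and if the vehicle discs suffer too, halve both buffer and vehicle.

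Even healthy discs may not respond to hemin, probably through poor uptake. Results are mixed, so check by giving some spares the heme precursor 5-aminolevulinic acid (1 mM, 24 hours in darkness). If only that lowers the green/red ratio, use it to raise heme on Friday.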